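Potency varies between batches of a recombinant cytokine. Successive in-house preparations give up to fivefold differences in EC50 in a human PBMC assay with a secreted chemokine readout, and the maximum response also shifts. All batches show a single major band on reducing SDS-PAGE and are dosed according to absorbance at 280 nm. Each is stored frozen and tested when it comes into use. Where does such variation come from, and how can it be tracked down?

The likeliest sources are assay variation and differing amounts of active protein. Testing batches as they come into use confounds batch with donor, day and storage time, while A280 and reducing gels cannot establish correct folding. A shifting maximum suggests donor effects or contaminants, since dosing errors alone mainly move the EC50.

1. Compare all batches together, using full dilution curves on the same cryopreserved PBMCs from three donors, alongside a commercial or WHO standard. If the differences collapse, the assay was responsible.

2. Check for microbial contaminants, which can induce chemokines or synergise with the cytokine. Measure endotoxin with spike recovery and, for bacterial preparations, TLR2 activity. Any response surviving cytokine neutralisation argues for repurification.

3. Run non-reducing SDS-PAGE and size exclusion to find disulphide-linked species and aggregates. Isolate the correct species or optimise refolding. Scan the absorbance spectrum too, since nucleic acid and scattering inflate A280.

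4. Compare fresh and repeatedly thawed aliquots. Store single-use portions at −80 °C, adding 0.1% low-endotoxin albumin after quantification to limit adsorption.

If differences remain unexplained, use intact mass spectrometry to look for clipping or oxidation, and a responsive cell line for cleaner potency measurements. Reserve one good batch as a reference on every plate, and report potency relative to it.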